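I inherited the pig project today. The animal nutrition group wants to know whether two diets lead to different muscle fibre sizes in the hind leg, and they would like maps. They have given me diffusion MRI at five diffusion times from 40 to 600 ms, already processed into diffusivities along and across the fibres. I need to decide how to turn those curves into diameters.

I should calibrate free diffusivity, D0, first, by fitting all three random permeable barrier parameters to region-averaged radial diffusivity. Simply borrowing axial diffusivity would probably overshoot, shrinking diameters and inflating permeability. I'll divide fitted D0 by mean axial diffusivity above 50 ms, fix each pig's D0 at the herd's ratio times its axial mean, and bound the membrane time scale around the regional fits. The human ratio, about 0.9, may not transfer. Believable maps won't reassure me, since random parameters look believable too, and permeability will mostly echo my constraints.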